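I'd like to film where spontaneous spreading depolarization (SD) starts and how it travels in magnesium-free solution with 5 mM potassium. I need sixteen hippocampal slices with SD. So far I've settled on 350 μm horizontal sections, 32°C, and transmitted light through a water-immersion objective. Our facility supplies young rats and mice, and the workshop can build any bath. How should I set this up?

You've fixed the inducing treatment while leaving open what it acts on and how it gets there. Those can look like matters of convenience, but when a system must cross a threshold by itself, they can separate a common event from one you never see.

Your objective requires submersion, and mapping natural origins rules out a trigger. Under those constraints, young rats would give you films of seizure-like events, in about 75% of slices, with next to no SD. Mice in an ordinary bath, with flow only on top, give SD in about 20%, so you might need eighty slices.

Pick species and chamber together, since between them they largely determine your yield. Order mice, and have the bath built to pass 5–7 mL/min above and below the slice, which probably helps through oxygenation. About 80% should then give SD, so allow twenty slices plus a few spares. Film for a full hour with a DC electrode in CA3, as only about half of SDs reach CA1. Look for a 13–18% rise in transmission advancing at 3–4 mm/min. Seizure-like events brighten the subfields almost simultaneously, by just 2–4%.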